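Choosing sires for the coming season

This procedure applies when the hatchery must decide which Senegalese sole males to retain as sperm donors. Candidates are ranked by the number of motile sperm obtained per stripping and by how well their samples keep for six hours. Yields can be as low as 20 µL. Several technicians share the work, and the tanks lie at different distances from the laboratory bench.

A fair ranking requires milt to enter extender as it leaves the fish. Some urine nearly always comes with it and is thought to activate the sperm. If samples travel undiluted to the bench, a good male can lose his place simply because his tank is farther away.

1. Charge a 1 mL syringe beforehand with 80 µL of modified Leibovitz extender, four times the minimum yield. Log the reading and keep the tip filled, so that no drop waits undiluted.
2. Release milt by gentle, repeated massage of the testes, followed by pressure along the ducts towards the pore.
3. Aspirate all drops into the extender as they form, mixing gently. Excluding those with urine would understate output. Include the first, which limited evidence favours.
4. Calculate yield afterwards as the total minus 80 µL. Verify small totals by pipette in a microtube for accuracy.
5. Add extender until it equals four times the yield, to standardise storage. For overdiluted samples, log the total divided by the yield.
6. Carry tubes over ice and store them at 4°C, so that warming does not affect rank.
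7. Score triplicate activations of 1 µL in about 20 µL of seawater, always at 30 seconds, because movement fades quickly. Reject barely motile samples, whatever their colour.
8. Rescore at six hours, expecting a decline. Across each male's strippings, give the proportion of samples still active and their motility, since one average hides the zeros.
9. Rank males by diluted volume multiplied by its sperm concentration and motile fraction. Dividing by 1,600 estimates how many viable eggs a fresh sample could serve, although that figure has limited support.

This ranking reflects motile sperm supply and does not establish fertility. Confirm the chosen males with small test fertilisations, using their sperm soon after collection.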